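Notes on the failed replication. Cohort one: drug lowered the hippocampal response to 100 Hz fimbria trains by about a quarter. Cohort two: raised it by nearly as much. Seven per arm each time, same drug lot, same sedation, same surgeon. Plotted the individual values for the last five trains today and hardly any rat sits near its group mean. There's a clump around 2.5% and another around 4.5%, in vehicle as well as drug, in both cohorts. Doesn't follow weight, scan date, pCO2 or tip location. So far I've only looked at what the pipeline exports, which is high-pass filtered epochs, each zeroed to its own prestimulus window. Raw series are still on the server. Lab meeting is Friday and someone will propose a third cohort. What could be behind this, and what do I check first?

My best guess is that train one sets off an afterdischarge in some rats only. Fimbria stimulation at 100 Hz can do that in roughly half, and their late hippocampal responses tend to be larger, which would make them the 4.5% clump. Filtering and zeroing would hide any lasting baseline shift without removing that difference. With clumps two points apart, an imbalance of three rats between arms moves the mean by about 0.85, enough for either "drug effect".

First I'll pull the raw series and plot each rat's whole hippocampal trace, motion corrected only and scaled to the rest before train one. I'm looking at whether the first response returns promptly to baseline or stays elevated, an indirect sign of afterdischarge. I'll score that blind, then tabulate it against clump, arm and cohort. If it matches, I'll compare drug with vehicle within each class, using each rat's mean over the last five trains.

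If it doesn't match, the next suspect is sedation depth, so I'll check heart rate, breathing and time since induction. After that, I'll recompute a few rats from each clump by hand to catch ROI or scaling errors.

For Friday, I'll bring the traces and argue that neither cohort establishes a drug effect. Comparing within classes could be biased if the drug changes seizure threshold, so I'll also show the class counts and the comparison using all rats. Before any third cohort, I want three or four rats with hippocampal LFP under the same sedation, to confirm afterdischarges and find a current reliably below their threshold.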